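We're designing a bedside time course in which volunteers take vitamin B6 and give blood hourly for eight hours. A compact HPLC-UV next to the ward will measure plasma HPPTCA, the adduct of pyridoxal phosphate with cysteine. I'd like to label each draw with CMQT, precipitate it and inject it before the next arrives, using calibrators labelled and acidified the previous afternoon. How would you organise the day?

Give every draw five hours at room temperature after adding CMQT and acid, and only then centrifuge and inject it. In human plasma the HPPTCA peak takes about that long to develop, although cysteine looks settled from the outset. Your day-old calibrators would be fully reacted, so immediate injections would put the whole time course too low.

As each plasma arrives, mix 50 µL with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Add 10 µL of 0.1 M CMQT at minute 15 and 10 µL of 3 M perchloric acid at minute 20. Write the due time on the lid, so that a tube acidified at 09:30 is spun at 14:30. Analyse the supernatant at 355 nm on C18, using 0.1 M trichloroacetic acid, pH 1.7, with an acetonitrile gradient.

Give the calibrators the same hold. The developed signal lasts at least 48 hours, so making them the day before is fine. Prepare the draws as they come, collect the finished vials and run each volunteer's series together that night.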